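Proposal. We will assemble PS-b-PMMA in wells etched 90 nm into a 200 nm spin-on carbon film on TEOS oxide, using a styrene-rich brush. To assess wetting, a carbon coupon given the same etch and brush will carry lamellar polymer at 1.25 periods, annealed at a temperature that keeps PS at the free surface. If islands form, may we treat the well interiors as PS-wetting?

Review. One coupon is standing in for an entire cavity. That misleads when the cavity exposes a second material, since the same treatment can leave it preferring the other block. Wells that end on TEOS are an example: the floor can stay PMMA-wetting between PS-wetting carbon walls, take its own PMMA layer, and leave a thick PS plug under the cylinder.

These wells, however, stop 110 nm short of the oxide. Their floors are carbon, like their walls, and the polymer never touches TEOS. The coupon thus represents the only material exposed. At this thickness, islands signify symmetric wetting, so PS at the top implies PS at the substrate. The proposed reading is sound, and the single coupon test should go ahead as written.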